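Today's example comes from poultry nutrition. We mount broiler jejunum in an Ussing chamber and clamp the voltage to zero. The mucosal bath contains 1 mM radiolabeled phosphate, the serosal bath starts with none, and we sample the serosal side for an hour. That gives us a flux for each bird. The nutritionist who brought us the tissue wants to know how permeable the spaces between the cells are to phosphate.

The counts in those samples arrive by two routes. Some phosphate diffuses between cells, and some is carried through them, so Jab = Vmax·C/(Km + C) + P·C. You may want to drop the first term because the carrier is sparse and saturated. But a saturated carrier is running at full speed, and at 1 mM diffusion may be slower still.

So take neighboring tissue, put the same labeled 1 mM phosphate on the serosal side, leave the mucosal side phosphate-free, and measure the reverse flux, Jba. At zero voltage, diffusion has no preferred direction. If the confidence interval on Jab/Jba sits tightly around one, the passive reading holds. If absorption is larger, estimate active flux as Jab − Jba and passive permeability as Jba/C. Using Jab/C would inflate your answer by Jab/Jba, which is more than double when carriers dominate.

The evidence here is limited and comes from mice, so let the birds' own ratio decide. Remember, too, that secretion or crushed tissue edges can raise Jba.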